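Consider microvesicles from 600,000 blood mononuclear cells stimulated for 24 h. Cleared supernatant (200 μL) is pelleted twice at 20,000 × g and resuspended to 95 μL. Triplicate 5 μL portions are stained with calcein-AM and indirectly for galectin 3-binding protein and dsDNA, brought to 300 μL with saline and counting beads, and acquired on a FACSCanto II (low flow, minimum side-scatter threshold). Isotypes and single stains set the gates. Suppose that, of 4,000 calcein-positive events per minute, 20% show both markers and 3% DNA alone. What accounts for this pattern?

A double-positive event could be one particle bearing both markers or separate vesicles crossing the laser together. At a low flow of roughly 10 μL per minute, 4,000 events per minute corresponds to 67 per second, or about 400,000 per mL. With a measurement window of roughly 5 to 10 microseconds, the chance of a second detectable vesicle sharing an event is below 0.1%, far short of 20%.

Vesicles below the threshold could add uncounted fluorescence, but they would need to be hundreds of times more numerous and also bright enough to carry an event across a marker gate. That is unlikely for a small culture whose vesicles have been pelleted twice at 20,000 × g, leaving most exosomes behind, and then diluted sixtyfold. A further dilution should lower the event rate proportionally while preserving the percentages and intensities.

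The pattern is therefore best explained by real association of galectin 3-binding protein and antibody-accessible dsDNA on the same calcein-retaining particles. About 800 events per minute carry both and 120 carry DNA alone, so roughly 87% of detectable DNA-bearing microvesicles also display the protein. The remainder have none or too little to detect.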